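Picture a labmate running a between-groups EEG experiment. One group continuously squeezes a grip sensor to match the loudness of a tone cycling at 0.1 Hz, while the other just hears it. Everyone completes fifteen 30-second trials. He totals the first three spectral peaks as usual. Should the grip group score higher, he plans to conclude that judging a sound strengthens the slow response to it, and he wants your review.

A higher total would not support that conclusion. Rating such a tone adds weak phase locking at 0.2 and 0.3 Hz while hardly changing 0.1 Hz. Whether this reflects a separate task process or attention-enlarged auditory transients is unresolved. His listening group supplies the needed control, but he must examine each frequency individually.

Have him strip transients from both groups. From each raw trial r, derive u with a 0.5-second moving average. Derive v from u with a 2-second median filter followed by a Gaussian spanning 1 second at half height. Work with r − u + v.

At Cz and surrounding sites, he should average log power across trials and subtract the adjacent bins' mean from each target bin, testing against zero across people. He should also calculate |mean(exp(iφ))| from each person's trial phases and test group means against 1,000 phase randomizations.

Then he can compare groups, before and after filtering, and describe grip-only harmonics as a separate task effect. The filtered fundamental serves as his slow-response measure. If it sits at chance, as expected for this tone, he should report no reliable slow response.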